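If one probe labels four times as many malaria parasites as another, it is tempting to assign its species 80% of the infection. The second probe, however, may be missing parasites, possibly because their RNA is folded. A genus-wide stain can expose the shortfall.

A clean sequence from lizard blood can be equally deceptive. Some primers favour *Schellackia* over its fellow parasite *Hepatozoon*, so an animal carrying both appears to carry one. In each case, whatever the assay finds less readily is judged less plentiful.

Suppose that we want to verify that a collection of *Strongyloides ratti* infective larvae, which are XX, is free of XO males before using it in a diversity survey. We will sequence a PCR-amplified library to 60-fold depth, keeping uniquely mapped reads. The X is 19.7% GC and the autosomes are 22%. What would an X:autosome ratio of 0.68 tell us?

Again two targets are compared through a process that need not treat them alike, and the disadvantaged one will seem depleted. Library PCR takes the place of the probes and primers, and the X that of the undercounted parasite. The conventional male fraction, 2(1 − R), gives 64% for this ratio, and we might discard a pure collection.

In fact, XX larvae alone can give about 0.68, probably because the slightly AT-richer X amplifies poorly. Bias could thus explain the entire signal. Since laboratories report mixed results, the figure does not prove purity either.

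No equivalent of the genus-wide stain is built into this assay, so the standard must be animals of known sex. Sequence replicate libraries of gonad-free tissue from individually verified females, matching input, polymerase, cycles, platform and filters. With their ratio as b, calculate 2(1 − R/b), and infer males only if R falls below b by more than replicate variation.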